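How much of a signal belongs to the thing on the axis label? Take ANGPTL3, a blood protein that blocks endothelial lipase when three of its chains join together. Standard antibody tests detect lone chains as well, and these seem to be both inactive and more common, so the reading overstates the working inhibitor.

Or take a fluorescent probe for the lipid phosphatidylserine. Yeast vesicles entirely without that lipid still glow substantially, and nobody knows why. These cases need share no chemistry. Each assigns a mixed total to one ingredient, and errs most when that ingredient is scarce.

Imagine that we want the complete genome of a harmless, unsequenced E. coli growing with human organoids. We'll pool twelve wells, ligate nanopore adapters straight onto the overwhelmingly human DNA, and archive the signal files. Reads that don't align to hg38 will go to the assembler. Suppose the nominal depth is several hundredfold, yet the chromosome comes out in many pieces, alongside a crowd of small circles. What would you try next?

Our input passed a test that many things besides the target can pass, and all of them swell the count. Human repeats, probably joined by poor reads, are the lone chains and the background glow. True bacterial reads may be only a tenth of this pool. So the depth is inflated, and some circles may be human DNA that we'd publish as plasmids.

Being unaligned to the host is no proof of being bacterial. With the vesicles you can subtract a background value, but an assembler needs the molecules sorted, and random subsampling won't sort them. Use Dam methylation, which E. coli has and we lack. Unlike its Dcm cytosine methylation, this can be called reliably without a reference. Basecall again for 6-methyladenine, and plot each read's methylated fraction of confidently called Dam sites, using human reads as negative controls. Start with at least three sites and half methylated, then move the cutoff into the valley below the methylated peak. Estimate depth from the non-host reads that pass, and assemble those.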